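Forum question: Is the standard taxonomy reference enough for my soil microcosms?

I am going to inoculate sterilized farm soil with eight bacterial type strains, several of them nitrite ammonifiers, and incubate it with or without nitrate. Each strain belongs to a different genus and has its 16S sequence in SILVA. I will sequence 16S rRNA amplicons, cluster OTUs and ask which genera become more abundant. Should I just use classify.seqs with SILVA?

Best answer: Yes. Custom references earn their keep with soil nrfA, where ordinary FunGene lineages leave many abundant responders unnamed below Bacteria and a clade-labeled set leaves far fewer. The candidate explanations are a gene tree at odds with taxonomy and a shortage of close references.

Neither applies to your microcosms. You are sequencing 16S, the marker on which the standard taxonomy largely rests, and all eight strains are represented in the database. Their ability to reduce nitrite does not change that. Classify against SILVA with your normal settings and compare genus abundances between treatments.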